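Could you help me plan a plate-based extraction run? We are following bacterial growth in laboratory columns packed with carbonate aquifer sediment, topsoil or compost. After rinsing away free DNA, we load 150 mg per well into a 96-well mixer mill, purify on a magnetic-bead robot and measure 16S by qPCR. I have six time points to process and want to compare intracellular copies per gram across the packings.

First decide, for each packing, whether solids belong in the wells. Even normal loads can lose more DNA than attached cells contribute. They may help with soil and compost yet nearly erase sediment recovery. Results vary among labs, so run a replicated pilot.

Spike with whole gram-positive and gram-negative cells, then wash. At 4 °C, settle solids at 500×g for 10 minutes and pellet the supernatant's cells at 10,000×g for 30 minutes. Mill pellet, solids and both together in identical buffers. Wherever combining recovers less spike than the pellet alone, omit the solids or extract them separately.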